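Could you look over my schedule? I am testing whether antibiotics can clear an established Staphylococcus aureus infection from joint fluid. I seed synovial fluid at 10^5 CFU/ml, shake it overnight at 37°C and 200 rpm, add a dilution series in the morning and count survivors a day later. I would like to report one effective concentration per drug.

Let aggregate size set your dosing time. An overnight culture will probably contain visible clumps, whereas infected joints also contain microscopic aggregates, which may need a different concentration.

Run two arms. Treat one when most cells are in 5–30 µm aggregates and no clumps show, at around 6 hours. Treat the other once you can see clumps, at around 9 hours. Reported timings are inconsistent, so confirm yours with a microscopy time course using your own isolate, fluid and vessel. Give a concentration for each size before drawing any general conclusion.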